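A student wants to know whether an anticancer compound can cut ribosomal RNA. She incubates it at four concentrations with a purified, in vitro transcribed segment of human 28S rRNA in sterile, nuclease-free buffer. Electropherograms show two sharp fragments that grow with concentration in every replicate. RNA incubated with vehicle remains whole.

**1. When should sharp rRNA fragments delay interpretation?**

They should when they come from drug-treated cultured cells. Mycoplasma can turn the usual diffuse degradation into discrete bands, so those cultures need a PCR test first.

**2. Does that concern apply to her experiment?**

It does not. Her RNA was made and treated without cells, so there was no culture to infect.

**3. How should she proceed?**

She can read the dose-dependent fragments as evidence of cleavage at preferred sites in this reaction, and map the cuts by primer extension as usual.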